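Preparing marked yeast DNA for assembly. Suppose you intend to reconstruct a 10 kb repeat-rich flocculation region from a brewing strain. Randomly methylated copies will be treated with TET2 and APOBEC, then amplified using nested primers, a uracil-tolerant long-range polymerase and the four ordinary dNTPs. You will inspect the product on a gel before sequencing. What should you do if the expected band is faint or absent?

Repeat the PCR with 5-methyl-dCTP before blaming damaged DNA. Converted templates this long amplify poorly or not at all with ordinary dNTPs, yet efficiently with this nucleotide. The reason is unknown, and the evidence is a passing observation at one human locus, so test it in yeast.

Split one converted sample between mixes with and without it, using a polymerase that accepts it. Try 1:1 with dCTP initially, and match total cytosine nucleotide, magnesium and cycling. If both fail, check template, primers and enzyme. Keep the additive if the full-length band improves.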